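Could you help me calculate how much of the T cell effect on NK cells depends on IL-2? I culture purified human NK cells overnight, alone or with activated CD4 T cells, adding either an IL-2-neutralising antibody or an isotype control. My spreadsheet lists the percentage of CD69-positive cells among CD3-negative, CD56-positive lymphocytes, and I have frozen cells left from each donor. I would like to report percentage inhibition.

Repeat the cultures with prelabelled NK cells before calculating inhibition. NK cells can take CD3 from activated T cells, so your gate may omit anything from a few percent to over a third of them in mixed wells. The missing cells probably had the most contact. If they depend on IL-2 to a different degree, your inhibition figure will be skewed. Excluding CD4 instead also fails, since NK cells can become dimly positive for it.

1. Isolate NK cells and check for residual T cells, which would also retain dye.
2. Give the NK cells 5 µM CFSE for 10–15 minutes at room temperature. Quench and wash thoroughly, and reduce the dose if viability or spillover is troublesome.
3. Distribute that batch across all four conditions. Add unlabelled T-only wells, plus unlabelled NK wells to reveal dye effects.
4. Harvest by pipetting in EDTA buffer. Stain for viability, CD56, CD3, CD4 and CD69, leaving FITC free.
5. Use live, single, CFSE-positive cells as the denominator throughout. **This step matters most.** Set the boundary between labelled and unlabelled cells, verify CD56, and retain CD3-positive and CD4-dim events.
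6. Check that T-only wells leave this gate almost empty. Labelled CD3-positive cells should have single-cell scatter and far less CD4 than T cells. Bright events with broad pulses suggest conjugates.
7. For each donor and antibody, calculate induction, D, as the CD69 percentage in mixed wells minus that in matching NK-only wells. Percentage inhibition is 100 × [1 − D(anti-IL-2)/D(isotype)].
8. Report the fraction f of labelled cells your former gate excludes, by donor and treatment. That gate's error is f × [P(retained) − P(excluded)], where P is the CD69 percentage.

The activation bias is inferred and the overnight loss is not well established, so step 8 tells you how far to trust your existing spreadsheet.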